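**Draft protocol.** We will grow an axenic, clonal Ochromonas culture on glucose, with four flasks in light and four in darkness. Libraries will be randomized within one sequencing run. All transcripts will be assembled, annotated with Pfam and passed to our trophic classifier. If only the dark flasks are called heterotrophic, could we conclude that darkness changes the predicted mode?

**Comments.** A sequencing batch effect is the natural objection, but both treatments share one randomized run.

The use of one pipeline throughout resembles a riskier design, where replicates agree because they share an untested choice. In seawater samples, the database used to sort transcripts into species can create a trophic switch, probably by leaving some out. That requires a sorting step. These flasks hold one organism and every transcript is kept, so the conclusion would stand.

1. Build a Pfam profile for each flask.
2. Keep the model's features, fill missing ones with zeros, and apply the training scaler.
3. Classify profiles that meet the completeness rule, and report the calls by treatment.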